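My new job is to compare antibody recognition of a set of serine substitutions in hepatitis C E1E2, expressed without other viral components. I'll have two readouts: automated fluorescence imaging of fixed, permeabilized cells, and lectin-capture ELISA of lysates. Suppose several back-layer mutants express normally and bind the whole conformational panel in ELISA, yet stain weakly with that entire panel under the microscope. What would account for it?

I would recognize the pattern. Alanine mutants in this region of strain H77 can pass lectin ELISA while looking globally misfolded by flow cytometry. Serine mutants read by imaging could do likewise, though I can't assume an equal gap.

I couldn't name the cause, because it hasn't been established. Extraction and capture might change how epitopes are presented, or the ELISA might be too near its ceiling to show a partial drop. Nor could I declare either readout the correct one. Each measures binding to its own preparation.

My first move would be to titrate both assays against wild type. I'd then share replicate transfections between imaging and ELISA, running the latter at its original and linear-range dilutions. I'd need wild-type, mock, misfolded and expression controls throughout. With mock subtracted, the same rule would apply everywhere: a mutant is possibly misfolded if no conformational antibody reaches half its wild-type signal.

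Should dilution bring the calls together, I'll switch to those conditions. Should it fail, I'll cover the region with both assays, list the conflicting mutants as format-dependent and leave tolerance unclaimed until a separate stability or functional measurement backs it.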